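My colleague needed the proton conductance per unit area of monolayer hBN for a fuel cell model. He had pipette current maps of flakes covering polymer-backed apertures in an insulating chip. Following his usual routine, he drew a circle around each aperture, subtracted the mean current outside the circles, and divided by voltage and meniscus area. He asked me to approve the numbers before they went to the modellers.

The subtraction could make his conductance too low. Pixels outside the circles may carry real proton current wherever a wrinkle leads to an aperture, probably through water beneath the fold. This has seldom been documented, so I asked him to check his own chips. He should align the currents with AFM images taken after coating and trace each ridge, including those heading for unscanned apertures. He should then recalculate using only flat supported pixels away from ridges and rims as the baseline, and tabulate current on connected wrinkles as separate transport.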